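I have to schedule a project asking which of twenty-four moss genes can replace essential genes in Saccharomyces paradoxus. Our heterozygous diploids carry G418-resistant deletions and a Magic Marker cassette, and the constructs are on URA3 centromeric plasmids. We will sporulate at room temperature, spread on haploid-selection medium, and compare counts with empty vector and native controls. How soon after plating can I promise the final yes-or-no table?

The date depends on whether a "no" can come from a pooled count that fails to exceed its baseline. Such counts favour vigorous growers, while a few struggling survivors are easily lost among the strays that escape selection.

Here the strugglers would be spores barely sustained by a moss protein, so a table drawn from plates would understate how many genes work. In S. cerevisiae, this selection can overlook something like a third of true rescues, even by native genes, with background probably partly responsible. Evidence there is limited and labs disagree. For S. paradoxus I have only a suspicion, which dissection would settle.

So I'll treat plating as the first pass and book the micromanipulator for at least twelve genes, each with both controls. Every negative or doubtful construct gets dissected, however well its native control plated. At twenty tetrads per strain, that is 720 to start, with more wherever I have fewer than about fifteen plasmid-bearing wild-type spores.

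The spores need about a week on nonselective medium, followed by replica plating. Recurring survivors that are G418-resistant, Ura-positive and 5-FOA-sensitive will count as rescue, however tiny. I'll promise the table for about two weeks after the last dissection, with plating and tetrad results in separate columns.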